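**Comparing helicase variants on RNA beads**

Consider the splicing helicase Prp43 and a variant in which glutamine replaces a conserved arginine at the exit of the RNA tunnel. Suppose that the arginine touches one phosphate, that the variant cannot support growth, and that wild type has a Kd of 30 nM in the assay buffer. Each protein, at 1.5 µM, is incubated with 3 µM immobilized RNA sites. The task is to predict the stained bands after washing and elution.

Band strength depends on the contacts that remain and on how far the concentrations exceed Kd. Here most of the tunnel is unchanged, so the starting prediction is a nearly normal band. Reasoning from lethality to an empty lane confuses biological importance with binding energy.

For total protein P and sites R, the bound fraction of protein is

f = [S − sqrt(S² − 4PR)]/(2P), with S = P + R + Kd.

Wild type is 98% bound, and a variant with tenfold lower affinity is 85% bound. The eye barely separates such bands.

Washing for time t multiplies each value by exp(−koff × t), assuming dissociation at rate koff without rebinding. If wild type retains 90%, doubling the rate retains 81%. Faint bands therefore call for a larger disturbance, such as misfolding or loss of a buried contact or several contacts.

This guideline rests on sparse evidence, and laboratories do not all find the same behavior. Readers should test it by normalizing bands to input and measuring binding kinetics by biolayer interferometry.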